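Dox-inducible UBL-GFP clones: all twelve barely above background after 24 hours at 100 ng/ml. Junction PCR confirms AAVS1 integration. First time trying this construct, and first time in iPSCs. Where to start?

The likeliest explanation is that the reporter works and is degraded too quickly to accumulate. Induce two clones overnight with 0, 100 or 1,000 ng/ml fresh dox, then add 5 µM MG132 or DMSO for just three to four hours, as iPSCs tolerate it poorly. Run flow and a GFP blot alongside treated parental cells.

- If MG132 raises fluorescence, turnover explains it. Keep the clones with the largest increase.
- If more dox helps, induction was too weak, so use 500 to 1,000 ng/ml.
- If only the band rises, the fusion probably fluoresces poorly. Non-cleavable NEDD8 joined directly to GFP's N-terminus can do this. If that's your design, try an eight-residue spacer or rely on blots.
- If neither signal rises, check GFP and rtTA transcripts and sequence the donor, since junction PCR doesn't prove an intact cassette.

Tet promoters can be silenced in iPSCs even at AAVS1. If so, rederive with CAG-driven rtTA and continuous selection, alongside a plain GFP control.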